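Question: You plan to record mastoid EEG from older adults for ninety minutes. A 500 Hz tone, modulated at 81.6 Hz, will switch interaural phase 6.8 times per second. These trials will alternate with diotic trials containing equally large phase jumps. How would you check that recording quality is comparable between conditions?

Model answer: Electrode contact may drift over ninety minutes, but alternation spreads that across both conditions.

The natural check, the envelope response, shares its frequency with a harmonic of the switching response, and coincident signals yield a single amplitude. This misleads only if the extra signal is appreciable. Near 40 Hz it may be: the sixth harmonic possibly explains why periodic switching enlarges a response that isolated phase changes suppress. This design, however, uses 81.6 Hz, up at the twelfth harmonic. For this carrier, channel and age group, the limited evidence indicates no detectable effect of switching there.

I would therefore make the usual comparison. I would use epochs containing whole switching cycles, average their complex spectra, and compare the 81.6 Hz magnitudes within listeners. Similar amplitudes, clearly above the noise, would support comparable recording quality.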